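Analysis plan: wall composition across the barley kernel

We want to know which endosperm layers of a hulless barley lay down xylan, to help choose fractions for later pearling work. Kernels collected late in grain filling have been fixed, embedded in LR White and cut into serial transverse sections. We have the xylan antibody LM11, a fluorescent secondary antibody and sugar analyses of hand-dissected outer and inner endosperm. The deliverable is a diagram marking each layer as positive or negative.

No layer will be marked negative until it has been examined after urea and alkali. LM11 binds only backbone that it can reach, and access differs between neighboring tissues. The usual remedy, arabinofuranosidase, can leave a false boundary. In differentiated oat, three to four cell layers under the aleurone stay almost blank after this enzyme but label strongly after NaOH, probably because alkali removes acetyl groups. That evidence is qualitative and comes from oat, so we will test barley directly.

**Procedure**

1. Swell all sections in 2 M urea for 30 minutes and wash thoroughly in PBS.
2. Pilot NaOH at room temperature, starting from 0.1 M for 30–60 minutes. Vary strength and duration, and adopt the mildest condition at which labeling plateaus with sections intact and attached.
3. Assign adjacent sections to that condition, arabinofuranosidase or buffer alone. Add a lichenase set to examine obstruction by mixed-linkage glucan, which is abundant in barley.
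4. Wash to neutrality with three five-minute changes of PBS, then block for 30 minutes in PBS containing 1% BSA.
5. Apply LM11 in blocking buffer for at least an hour at room temperature and then overnight at 4 °C. Wash, apply the secondary antibody and wash again.
6. On unmasked sections, confirm that xylanase digestion and preincubation of LM11 with wheat arabinoxylan each abolish labeling.

**Interpretation**

The diagram will be drawn from the NaOH set. We will compare treatments layer by layer at identical imaging settings, starting just inside the aleurone. Walls that appear only after alkali will be recorded as containing masked xylan. Weak maternal tissues, or sparse labeling where the sugar analyses indicate substantial xylan, will send us back to the pilot.

Because alkali also cleaves ferulate esters and loosens walls, we will not claim to have demonstrated acetylation. Amounts will come from the sugar analyses, since brightness does not measure content.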